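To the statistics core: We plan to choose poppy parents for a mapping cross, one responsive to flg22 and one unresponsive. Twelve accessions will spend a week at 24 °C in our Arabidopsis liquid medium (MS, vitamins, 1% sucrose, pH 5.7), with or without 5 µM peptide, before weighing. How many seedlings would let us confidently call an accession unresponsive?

That depends on the effect size, which you would be measuring under conditions inherited from a different species. When unlike candidates share one environment, a low score may reflect a poor fit to it, and replication only makes that score more precise. Lung cell culture has this problem: the support cells that primary alveolar cells need make stem-cell-derived ones lose their identity, so identical culture understates their resemblance.

Your equivalent is the sugar. On the limited evidence available, 1% sucrose medium can conceal flg22 growth inhibition in poppy, although Arabidopsis responds in it. Your "unresponsive" parent might perceive the peptide perfectly well, and you would spend generations pursuing a defect it doesn't have.

Please budget first for a pilot of mock and flg22 at both 0% and 1% sucrose, otherwise handled alike. Plan the screen in sucrose-free medium, with at least eight seedlings per treatment and an independent repeat. Use the pilot's variance to see whether detecting a weight loss of about a quarter needs more. Accept a parent as unresponsive only if it also fails without sucrose and its leaf discs give no reactive oxygen burst.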